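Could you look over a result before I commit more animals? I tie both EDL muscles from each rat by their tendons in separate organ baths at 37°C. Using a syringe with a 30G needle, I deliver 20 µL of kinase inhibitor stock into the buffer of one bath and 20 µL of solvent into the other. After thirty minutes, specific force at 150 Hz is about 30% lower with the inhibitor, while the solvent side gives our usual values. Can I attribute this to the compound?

Yes, provided the paired analysis supports it. A loss of this size can be procedural when a needle has been run lengthwise through a small isolated muscle shortly before testing, since two such passes can remove around 30% of maximal force. Your needle only enters the buffer. Neither muscle is punctured, so you have no needle injury to allow for and no reason to add a needle-only group.

Go ahead with the ordinary comparison.

1. Calculate specific force for every muscle, using the same method for cross-sectional area throughout.
2. Subtract the solvent value from the inhibitor value within each rat.
3. Report the mean difference and its confidence interval, with a paired t-test if the differences are reasonably normal. The rat is your unit of replication.
4. In further runs, alternate which leg and bath receive the inhibitor, and keep incubation times equal.

The solvent side already accounts for dissection, time in the bath and the solvent itself. A concentration series and a washout would then show whether the inhibition is graded and reversible.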